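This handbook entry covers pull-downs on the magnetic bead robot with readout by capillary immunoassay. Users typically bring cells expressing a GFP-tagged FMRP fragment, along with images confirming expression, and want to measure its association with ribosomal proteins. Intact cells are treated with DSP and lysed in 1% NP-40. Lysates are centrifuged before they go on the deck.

1. Plan around 10 µM DSP. The customary 0.5–1 mM can be about 100-fold too high, probably linking the bait into networks that pellet before the robot receives them.
2. Test 0, 0.5, 1, 5, 10, 25, 50 and 100 µM, because a few halvings from the customary dose never reach the likely window of 1–10 µM.
3. Apply fresh DSP in PBS for 30 minutes at room temperature. Fix cell density and volume, since reagent per cell may matter.
4. Add 20 mM Tris, pH 7.5, for 15 minutes to stop the reaction, then lyse and spin.
5. Measure bait and a known partner in equal cell equivalents of reduced pellet and supernatant, because eluates cannot show where missing protein went.
6. Adopt the highest dose before either pellet-to-supernatant ratio clearly exceeds the untreated value, so that complexes remain available for capture.
7. Compare partner recovery with an untreated pull-down, because solubility does not demonstrate crosslinking. These doses derive from one fragment, so check every new construct.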